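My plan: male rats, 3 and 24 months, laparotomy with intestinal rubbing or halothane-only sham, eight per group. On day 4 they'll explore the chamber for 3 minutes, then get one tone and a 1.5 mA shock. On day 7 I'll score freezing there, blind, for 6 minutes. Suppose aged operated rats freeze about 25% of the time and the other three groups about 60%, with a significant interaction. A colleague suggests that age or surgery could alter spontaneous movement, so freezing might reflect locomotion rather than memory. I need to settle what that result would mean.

Let's put the gap into seconds. Over six minutes, 60% freezing is 216 seconds and 25% is 90, so we need to explain about two extra minutes of movement in aged operated rats alone.

Could locomotion supply that? Age and abdominal surgery generally make rats move less, which would be scored as more freezing, the opposite of our result. Aged shams also match young shams, and young operated rats match both. We would need marked hyperactivity peculiar to old rats a week after surgery, which is unlikely. We can check activity during the three preshock minutes, when freezing should be near zero in all groups.

Might those rats have felt the shock less? At 1.5 mA we are several times above the usual response threshold, and the halothane has had four days to clear, so a modest sensitivity change shouldn't halve freezing.

We should read the result as impaired contextual fear memory after surgery in aged rats, with no detectable impairment in young rats or aged anesthesia-only controls. Because surgery precedes training, we cannot separate encoding from consolidation or retrieval. Calling the deficit specifically hippocampal would need further evidence, such as intact freezing to the tone in a new chamber.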